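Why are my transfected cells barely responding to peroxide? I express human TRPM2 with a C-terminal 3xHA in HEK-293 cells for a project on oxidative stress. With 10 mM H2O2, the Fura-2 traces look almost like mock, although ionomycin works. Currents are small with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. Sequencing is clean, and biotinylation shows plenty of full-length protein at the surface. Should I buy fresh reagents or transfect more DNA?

Suspect the triple HA first. On human TRPM2 it produces just this combination of surface expression, nearly absent peroxide responses and poor currents. It probably interferes with the adjacent NUDT9H gating domain, though whether through length, charge or conformation is unknown. Your stimuli are already strong, and more DNA would only make more of the same impaired protein.

Use site-directed mutagenesis to terminate translation immediately after HA copy one, then confirm that copies two and three sit downstream of the new stop. You can expect H2O2 responses to return in large part, with robust currents even at 0.2 mM ADP-ribose.

To check the diagnosis, transfect the old plasmid, the shortened one, untagged TRPM2 and a mock control on the same day. Repeat your imaging, and record at both 0.2 and 0.6 mM ADP-ribose without changing pipette calcium. Divide each peak current by that cell's capacitance. The untagged group matters because complete recovery has not been shown, and it tests your reagents too.

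Finally, redo the surface blot. One epitope may give a dimmer band, which you should address by loading more sample.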